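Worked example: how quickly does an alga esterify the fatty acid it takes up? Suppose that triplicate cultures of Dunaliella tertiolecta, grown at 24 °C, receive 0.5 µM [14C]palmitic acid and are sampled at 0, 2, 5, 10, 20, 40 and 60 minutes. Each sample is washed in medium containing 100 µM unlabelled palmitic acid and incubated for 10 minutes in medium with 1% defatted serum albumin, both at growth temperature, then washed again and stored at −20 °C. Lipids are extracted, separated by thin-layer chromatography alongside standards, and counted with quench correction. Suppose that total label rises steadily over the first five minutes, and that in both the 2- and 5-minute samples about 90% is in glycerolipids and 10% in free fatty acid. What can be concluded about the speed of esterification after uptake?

Your sampling times mark the end of labelling, but the cells keep metabolising afterwards. The unlabelled palmitate wash and the ten minutes in albumin take place in medium at growth temperature, so they amount to a chase. Internal labelled fatty acid can go on being activated and esterified, and the nominal 2- and 5-minute samples have really had at least 12 and 15 minutes.

That is ample to change the interpretation. As a rough illustration, take steady uptake and first-order esterification with a half-time of 3.5 minutes. Only about 17% of the label would be esterified at two minutes, and about 37% at five. After ten more minutes, those figures become about 89% and 91%, which is essentially your result. Esterification within seconds, with a small residual free pool, would look the same. The steady rise in total label supports continuing uptake but cannot distinguish these cases.

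The albumin also does more than clean the surface. Free palmitate crosses membranes readily, so a large external sink can draw it out of the cells while glycerolipids stay behind. Over ten minutes this could remove much of the free pool, further inflating the esterified share. Conversely, lipases acting during freezing and thawing of these wall-less cells could generate some of the 10% free fatty acid, so that figure is not a dependable measure of the original pool either.

You can conclude only that about 90% of the retained label was esterified by the end of processing, at least 12 minutes after label was first added. The data do not show that esterification is immediate or largely complete within two minutes. To measure its speed, sample from about 15 seconds onward, separate the cells within seconds with a brief ice-cold isotonic rinse, and quench immediately in hot isopropanol. Use a zero-time sample handled identically to estimate surface-bound label.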